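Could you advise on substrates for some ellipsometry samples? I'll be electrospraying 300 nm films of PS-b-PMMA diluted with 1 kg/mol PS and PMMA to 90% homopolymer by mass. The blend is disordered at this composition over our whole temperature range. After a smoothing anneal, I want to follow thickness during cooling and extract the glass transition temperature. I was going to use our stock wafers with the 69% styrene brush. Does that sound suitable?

Use the stock wafers and run the measurement as planned. Large amounts of very short homopolymer call for a check on brush choice when you need cylinders or lamellae to point a particular way, since neutrality rules for neat copolymer can mislead in those films. Your blend is disordered, so it has no domain axis to orient and needs no brush retuning for that purpose.

Measure a brushed wafer before coating, so that the oxide and brush are accounted for in your optical model. Spray the blend, then anneal just enough to level it and remove solvent. Confirm that the film is continuous and smooth enough to fit well.

On the ellipsometer, heat above the glass transition to erase the thermal history and cool at a fixed rate, such as 2 °C per minute. Fit straight lines to thickness against temperature in the melt and glassy regions, and take their intersection as the transition temperature. Repeat on separately sprayed films, keeping the same cooling rate and the same stock brush.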